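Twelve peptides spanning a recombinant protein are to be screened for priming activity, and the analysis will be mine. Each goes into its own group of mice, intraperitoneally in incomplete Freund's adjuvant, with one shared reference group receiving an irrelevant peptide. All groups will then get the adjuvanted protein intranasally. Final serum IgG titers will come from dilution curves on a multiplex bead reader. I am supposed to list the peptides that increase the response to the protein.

A quick table of ratios to the reference could show twelve hits when there are none. At least one irrelevant peptide pulls the anti-protein titer down about threefold, and a low shared denominator would inflate every ratio together. Reading the sera on beads won't change what happened in the mice. That drop is known for one peptide, glycoprotein and regimen in female BALB/c mice, so I must test our reference and can't apply a stock correction.

I'll request an adjuvant-only group that completes the same protein course, and a buffer group to gauge the adjuvant. Then I'll fit an ANOVA to final log titers, with intervals against adjuvant alone that allow for the multiple comparisons.

A low reference gets reported as suppression, a tight match makes it adequate here, and an inconclusive interval needs more mice. Peptide-coated beads can measure antibodies to the priming peptides, but those signals won't count as hits.

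A peptide makes my list only if its whole-protein titer exceeds both the adjuvant-only group and the shared reference.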